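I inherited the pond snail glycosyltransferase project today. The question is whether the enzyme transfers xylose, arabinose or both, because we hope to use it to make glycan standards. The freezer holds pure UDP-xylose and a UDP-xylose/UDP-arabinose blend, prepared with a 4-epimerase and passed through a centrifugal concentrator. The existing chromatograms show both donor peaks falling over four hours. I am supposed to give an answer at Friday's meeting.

I should base the answer on which sugar reaches the acceptor, in reactions I have shown to be free of epimerase activity. If a trace got through the concentrator, a xylose-only enzyme would pull UDP-arabinose down too, as it converts back to UDP-xylose. The old chromatograms cannot distinguish that from dual specificity.

My first job is therefore to spike the blend with fresh UDP-xylose and follow it for four hours without transferase. The spike matters because an equilibrated blend stays put either way. If the ratio drifts back, I need a different cleanup, a check on donor recovery and another spike. I cannot guess the odds, as the evidence for such leakage comes from a single epimerase system.

Then I will run untouched UDP-xylose alone to get a reference product, and try purified UDP-arabinose separately. These products have identical masses, so I need chromatographic separation or sugar analysis, including early samples. A transferase-free tube will account for donor decay.

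If this is unfinished on Friday, I can claim only that one or both donors work.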